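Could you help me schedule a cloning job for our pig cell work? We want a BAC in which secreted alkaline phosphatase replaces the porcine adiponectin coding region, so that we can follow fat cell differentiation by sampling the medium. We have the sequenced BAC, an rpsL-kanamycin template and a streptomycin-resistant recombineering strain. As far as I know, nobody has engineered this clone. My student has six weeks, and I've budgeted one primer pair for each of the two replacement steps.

Buy a second pair for the first step, and insert the cassette both ways at once. Its direction can determine whether any stable intermediate is recoverable, even though it drives its own expression and later disappears. The evidence is limited to human transthyretin, where only the reversed insertion holds up, so your locus needs its own test.

Take U, the 50 sense bases preceding the start codon, and D, the 50 following the stop. Reading the cassette promoter first, let A be its first 24 bases and B the reverse complement of its last 24. All primers below run 5′ to 3′.

- For insertion along the gene, use U + A and reverse-complemented D + B.
- For insertion against it, use U + B and reverse-complemented D + A.

If you can afford only one, the second is a weakly supported default.

Have your student test both junctions by plate PCR, run pulsed-field digests, and move good BACs into fresh streptomycin-resistant cells, selecting for backbone and kanamycin resistance. Choose a version that stays intact and streptomycin sensitive on regrowth. Then restore recombineering, select the gene-aligned phosphatase replacement on streptomycin, retransform, digest, and sequence the insert and junctions.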